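Dear student,

Virus particles will dock perfectly well on a membrane made from thawed endosomes, the vesicles that cells use for uptake, and then may fail to fuse. Freezing possibly spoils the membrane's assembly, but it looks as though the virus is inactive.

Similarly, stocks of mavirus, a small virus dependent on a giant one, reportedly stop being infectious when frozen as free particles, for unknown reasons. Both times, an ordinary temperature treatment leaves the material present and its function missing.

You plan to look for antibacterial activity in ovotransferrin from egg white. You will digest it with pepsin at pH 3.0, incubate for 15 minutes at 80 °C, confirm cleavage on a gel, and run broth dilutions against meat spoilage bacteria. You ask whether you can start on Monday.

You too would test function only after a conventional temperature step, which the least robust components may not survive. Your heating corresponds to their freezing, and your gel to the reassuring docking. You could wrongly dismiss ovotransferrin.

This is a suspicion, but in its relative lactoferrin, heat-stopping pepsin can weaken the digest about twentyfold compared with stopping at pH 8.0. Having heat-stable lactoferricin does not protect a mixture that may act through other fragments.

Start with a split digest. Heat half, and titrate half gently to a steady pH 8.0 with 1 M NaOH. Match pH and salt, then compare minimum inhibitory concentrations. If heating raises them at least fourfold across independent digests, drop it.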